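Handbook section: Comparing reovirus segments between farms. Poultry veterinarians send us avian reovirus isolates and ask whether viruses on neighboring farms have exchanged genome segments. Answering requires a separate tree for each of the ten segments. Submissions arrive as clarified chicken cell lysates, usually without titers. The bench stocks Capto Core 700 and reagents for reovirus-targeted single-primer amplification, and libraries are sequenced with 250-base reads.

1. Treat each lysate twice with resin and extract RNA from the unbound fraction. The resin traps only molecules below about 700 kDa, so large host RNA probably remains.
2. Always deplete host rRNA before making cDNA. Anneal DNA probes for chicken 18S, 28S and mitochondrial RNAs, digest with RNase H and then DNase I, and purify on beads. This usually makes over half the reads viral. Resin and amplification alone leave roughly 1–5%, and missing segments cannot be placed in trees.
3. Reverse transcribe, amplify and prepare libraries. Judge the preparation on field samples, because a culture-adapted control can look good without depletion.
4. Allocate 280,000 reads per uncharacterized isolate. This gives 200× depth if 10% are viral and two-thirds pass filtering. These planning figures rest on little evidence, so map a pilot to host and virus.
5. Remove host reads, assemble de novo, and require ten segments totaling about 23.5 kb, each near 30× or better. High mean depth can conceal gaps.
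6. Resolve divergent, well-covered copies of a segment before building trees, since mixed strains can imitate reassortment.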